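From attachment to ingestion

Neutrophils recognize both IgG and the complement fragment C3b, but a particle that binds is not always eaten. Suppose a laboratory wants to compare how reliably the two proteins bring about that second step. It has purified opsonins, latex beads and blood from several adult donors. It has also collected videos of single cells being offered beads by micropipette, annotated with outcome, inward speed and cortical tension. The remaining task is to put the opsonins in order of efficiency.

The order must come from cells and beads mixing freely. Pipette-held neutrophils readily engulf either kind of bead with similar mechanics, whereas in suspension most bound IgG beads enter and many C3b beads do not. Prolonged contact or handling may be responsible, but this is unproven, and no general factor converts one result into the other. Reserve the videos for mechanics and proceed as follows.

1. Link an Atto647-bearing oligonucleotide covalently to the beads, then apply the opsonins at matched densities. Keep an unopsonized batch. An unquenched second dye, such as FITC, can report total association.

2. Combine roughly ten beads per neutrophil in serum-free medium and shake at 37°C, initially for 10–25 minutes. Titrate the coating so that uptake remains below its plateau, where differences disappear.

3. Transfer to ice and divide each sample in two. Add buffer to one part. To the other, add complementary oligonucleotide carrying BlackBerry Quencher to a final 1 µM, darkening external beads. Fix both after ten minutes on ice.

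4. Collect cells and free beads in the same cytometer run, using separate gates. Divide quenched by unquenched free-bead fluorescence to obtain r, which should approach zero.

5. Find the background-subtracted mean Atto647 signal of all neutrophils in the quenched (Q) and buffer (U) tubes. Provided ingestion does not alter dye brightness, the internalized fraction is (Q/U − r)/(1 − r). Rank within each donor. The percentage of positive cells is unsuitable, since a single internal bead keeps a cell positive.

6. Verify bead positions by confocal imaging.

7. For independent support, settle cells for 30 minutes on coverslips with matched coatings. Score adhesion and spreading separately, preferably by reflection interference contrast microscopy. Include nonresponders, because on C3b most cells adhere but fewer begin spreading.

Any comparison with pipette data requires matching bead size, temperature, antibody source and cell isolation. The ranking may not extend to microbes, as C3b-coated bacteria are readily ingested, perhaps because they supply additional signals.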